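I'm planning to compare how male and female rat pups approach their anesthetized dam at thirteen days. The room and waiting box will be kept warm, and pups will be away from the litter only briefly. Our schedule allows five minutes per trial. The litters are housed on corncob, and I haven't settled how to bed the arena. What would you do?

Chilling is the usual concern, but your warm room and box cover that.

I'd think about what a short test in an artificial setting leaves out. Animals can seem incapable of something when one of its natural prompts is missing. Syrian hamsters given cold and short days take months to hibernate if food is plentiful, whereas shortage brings it forward. Your absent prompt could be nest odor, and if pups are slow to start without it, both sexes will time out and any difference will be lost.

Mouse pups of this age may mostly freeze on all-clean bedding, even with the mother nearby, probably because nothing underfoot is familiar. Rats have been tested without soiled bedding, but in thirty-minute trials, which doesn't settle your case. Across several litters, try plain corncob against 100 cc of corncob plus 30 cc from their own cage, mixed evenly. Count immobile pups and arrivals within five minutes. If the addition helps, lay a fresh batch for every pup.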